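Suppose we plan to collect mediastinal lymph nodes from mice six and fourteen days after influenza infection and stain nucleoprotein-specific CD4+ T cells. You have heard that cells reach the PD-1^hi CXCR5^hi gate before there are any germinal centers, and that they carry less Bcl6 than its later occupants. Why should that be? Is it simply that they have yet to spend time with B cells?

That may be the reason: dendritic cells could induce some Bcl6, with B cells raising it later. The observation is firmer than the explanation. Before germinal centers form, the high gate holds cells with intermediate Bcl6, far below its eventual level. Labs differ on this result, so compare Bcl6 fluorescence intensity at both harvests, and look for germinal centers by B cell counts and imaging. If early Bcl6 is intermediate, stage by intensity plus that evidence. If it is already high, rely on the counts and images. Either way, withhold the name germinal center Tfh until the structures exist.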